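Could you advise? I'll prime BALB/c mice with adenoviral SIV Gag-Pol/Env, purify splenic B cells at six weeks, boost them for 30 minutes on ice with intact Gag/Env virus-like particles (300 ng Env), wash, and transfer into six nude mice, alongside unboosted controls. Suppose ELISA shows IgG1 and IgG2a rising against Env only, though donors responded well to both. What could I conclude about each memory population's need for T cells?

The detail that matters is where each antigen sits. Env is exposed on the particle surface, whereas Gag is enclosed by the lipid envelope. During 30 minutes on ice, Env-specific B cells can bind particles, but Gag-specific cells have almost nothing to bind. Washing then removes free particles before transfer.

Could enough Gag become available anyway? A few particles may be broken, and some carried into the mice may later release their contents, but that is a small, uncontrolled dose compared with the repetitive Env array engaging Env-specific cells. The donors' good Gag response doesn't resolve this, because adenoviral expression releases Gag from dying cells in vivo. You would therefore expect an Env-only result even if both memory populations were equally able to respond without help.

If Env titres rise above those of the unboosted controls, you can conclude that Env-specific memory cells can produce IgG1 and IgG2a with little or no T cell help after particle stimulation, provided your B cell preparation is well depleted of T cells. You cannot conclude that Gag-specific memory needs T cells, because it probably was never effectively restimulated.

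To test Gag, boost with envelope-stripped cores or another particle displaying Gag on its surface, keeping dose and valency as comparable as possible. Transfer those cells with and without primed CD4 T cells. A Gag response appearing only with added T cells would support dependence.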